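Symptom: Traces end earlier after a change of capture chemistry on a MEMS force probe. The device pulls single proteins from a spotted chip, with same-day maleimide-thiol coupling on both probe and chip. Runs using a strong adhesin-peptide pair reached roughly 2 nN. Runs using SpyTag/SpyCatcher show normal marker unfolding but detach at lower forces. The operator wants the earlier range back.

Most users recalibrate the sensor or remake the SpyCatcher, but neither strengthens the anchors. Repeated reversible pulls probably toughened the maleimide adducts through force-driven ring hydrolysis. Covalent tethers get one pull, with their rings still closed and weaker.

To recover the range, restore the adhesin pair. If capture must be covalent, try hydrolyzing both probe and chip in mildly alkaline buffer after coupling. Neither cause nor cure is firmly established, so confirm that the proteins still fold and that forces exceed untreated controls at equal loading rates.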